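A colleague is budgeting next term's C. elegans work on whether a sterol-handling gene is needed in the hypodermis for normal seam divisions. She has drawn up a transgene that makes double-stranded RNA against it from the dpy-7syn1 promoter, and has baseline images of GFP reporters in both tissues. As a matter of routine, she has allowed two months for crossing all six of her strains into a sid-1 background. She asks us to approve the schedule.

Postpone those crosses. Even with systemic RNAi intact, an intron-spaced hairpin can strongly silence the hypodermis without visibly dimming the seam. She should keep dpy-7syn1, since native dpy-7 is weakly active in dividing seam cells.

Schedule a GFP hairpin control in her existing reporter strains first, imaging carriers and non-carrier siblings at matched exposures. She should expect a dark hypodermis and a bright seam. The check matters because support is qualitative and other labs' findings on spread are mixed. Only if the seam dims does she need sid-1, where recovery would indicate transport.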